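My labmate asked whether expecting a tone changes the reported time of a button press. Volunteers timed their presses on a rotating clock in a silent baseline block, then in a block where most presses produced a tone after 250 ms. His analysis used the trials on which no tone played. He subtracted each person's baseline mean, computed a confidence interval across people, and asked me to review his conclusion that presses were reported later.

Keep the baseline-corrected means and the confidence interval. Such means become ambiguous when a trial contains both an action and an outcome, because people sometimes report the wrong one, shifting the average by roughly the error rate times the delay. That calls for modeling individual trials.

Here, every analyzed trial contained only a press, so there was no tone whose time could be reported by mistake. The ordinary paired comparison answers his question. He should give the mean shift with its interval and, provided the interval lies above zero, retain his conclusion.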